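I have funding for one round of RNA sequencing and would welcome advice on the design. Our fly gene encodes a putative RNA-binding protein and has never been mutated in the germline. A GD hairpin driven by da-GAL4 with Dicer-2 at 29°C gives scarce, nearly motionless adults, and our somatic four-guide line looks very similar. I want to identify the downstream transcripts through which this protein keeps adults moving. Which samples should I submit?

Most people would sequence both treatments and keep the shared changes. However, separate artifacts can each immobilize flies, and the overlap could simply be the expression profile of sickness. Establish that movement depends on the gene before spending the money.

1. Use nos-GAL4, UAS-Cas9 and your guides to make germline alleles. Confirm two independent frameshifting deletions of essential coding sequence.

2. Score trans-heterozygotes at 29°C, with vials inverted before eclosion. If they are immobile, submit nulls, matched controls and rescued nulls.

3. If they move normally, test each reagent in null and wild-type backgrounds. Score movement, and count treated adults and their siblings. With a and b as those counts in nulls, and c and d in wild types, calculate OR = (a/b)/(c/d). Its 95% interval is exp[ln(OR) ± 1.96√(1/a + 1/b + 1/c + 1/d)]. Use an exact interval for small counts.

An interval above one, with restored movement, fits compensation. If nulls remain scarce and motionless under a reagent, its effect is an artifact, and those samples cannot answer your question.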